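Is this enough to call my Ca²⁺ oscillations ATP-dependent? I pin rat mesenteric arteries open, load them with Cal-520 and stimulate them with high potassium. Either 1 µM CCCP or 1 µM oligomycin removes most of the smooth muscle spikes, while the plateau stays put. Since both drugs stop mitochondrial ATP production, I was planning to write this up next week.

Not yet. Oligomycin backs up the respiratory chain, and the resulting reactive oxygen species (ROS) may account for part or even most of its effect. Give each drug and vehicle with and without the mitochondrial antioxidant MitoTEMPO at 10 µM, then compare the fractional loss of spiking across animals. Measure total ROS too, since a superoxide probe alone can miss the increase. Rescue of oligomycin only suggests separate mechanisms, whereas rescue of both suggests shared oxidation. If inhibition survives with ROS controlled, measure ATP. Labs disagree here, so check your own arteries.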